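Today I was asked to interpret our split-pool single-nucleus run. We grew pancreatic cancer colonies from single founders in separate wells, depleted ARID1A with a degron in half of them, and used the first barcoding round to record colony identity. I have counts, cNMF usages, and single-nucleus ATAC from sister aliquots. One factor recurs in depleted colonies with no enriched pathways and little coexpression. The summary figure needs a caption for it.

I cannot write "residual" yet. Nuclei expressing different stray genes can land in one factor just as whole cells can, and my colonies are clones. I will shuffle each gene across nuclei and refit repeatedly at the same rank. Against those factors, a variability axis should show lower similarity among its top nuclei and a stronger association with expression dispersion within colonies. I also want agreement from ATAC entropy, depth-matched data, and depleted colonies alone. Only then will I caption it as transcriptional variability. In another line, I would look for these properties even if the genes changed.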